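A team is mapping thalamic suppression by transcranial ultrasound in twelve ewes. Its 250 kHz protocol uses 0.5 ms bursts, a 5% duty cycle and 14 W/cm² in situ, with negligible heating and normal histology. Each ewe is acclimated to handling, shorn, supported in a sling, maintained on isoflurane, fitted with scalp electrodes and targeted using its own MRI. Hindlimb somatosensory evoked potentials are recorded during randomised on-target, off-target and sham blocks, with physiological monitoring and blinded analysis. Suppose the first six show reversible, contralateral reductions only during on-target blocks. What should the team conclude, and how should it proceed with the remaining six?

A reduction confined to on-target blocks is persuasive to the extent that those blocks resemble the others in everything but the position of the focus. Against sham, they also bring audible vibration, since 0.5 ms bursts at a 5% duty cycle repeat at 100 Hz and can reach the cochlea through bone. Off-target blocks, however, deliver the same pulse train. Moving the beam may alter its loudness somewhat, but hearing or arousal would be an unlikely source of a selectively contralateral change in an anaesthetised animal.

Isoflurane depth, blood pressure and time in the sling can all depress evoked potentials. These should act on both sides and across block types, and randomisation, monitoring and recovery after sonication leave them little room. Electrical pickup or vibration at the scalp electrodes could vary with transducer position, but would be expected to contaminate the trace whichever limb was stimulated, rather than shrink one pathway's response. Heating and injury fit poorly with the negligible temperature rise, normal histology and reversibility.

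The more credible risk is anatomical overstatement. At 250 kHz the wavelength in brain is about 6 mm and the focus is considerably longer than it is wide, so even individual MRI targeting may include neighbouring nuclei and thalamocortical fibres. That limits the resolution of the map without undermining the comparison. Six animals also give only a rough effect size, which may shrink as the sample grows.

The team can provisionally conclude, with reasonable confidence, that sonication of the targeted thalamic region reversibly suppresses somatosensory transmission under isoflurane, leaving the cellular mechanism and exact nucleus open. The remaining six ewes should go through the same protocol unchanged, with blinding maintained and all twelve analysed as planned, the animal being the unit of replication.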